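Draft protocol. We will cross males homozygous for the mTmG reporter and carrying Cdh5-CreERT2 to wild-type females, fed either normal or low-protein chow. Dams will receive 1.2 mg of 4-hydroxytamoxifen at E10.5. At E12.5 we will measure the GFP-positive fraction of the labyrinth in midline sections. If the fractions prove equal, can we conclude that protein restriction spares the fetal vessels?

Comments. Most reviewers would ask about fluorescent maternal cells, but these dams carry neither allele.

My concern is that a single label defines the tissue being measured. A label earns its reputation among a limited range of cells, and another organ may hold lineages that share it. Smooth muscle actin, for example, marks activated fibroblasts in injured mammalian hearts, yet in zebrafish hearts with regeneration blocked it appears in cells lacking a fibroblast reporter.

Here the overlooked lineage is trophoblast, which inherits the father's alleles too. Its signal would inflate vascular area and could conceal a loss of vessels, so equal fractions wouldn't establish that they were spared.

With the Ai14 reporter, this schedule labels sinusoidal giant cells and syncytiotrophoblast I, probably because they express Cdh5, while layer II stays unlabelled. Fluorescence thus borders maternal blood, besides marking fetal endothelium and most blood progenitors. With mTmG, that pattern is a suspicion to test:

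1. Co-stain GFP with MCT1 for layer I and MCT4 for layer II. MCT4 alone could falsely reassure you.
2. Look by confocal microscopy for GFP on the maternal side of the MCT4 band.
3. Stain adjacent sections for Endomucin or CD34, and compare diets using the vessels identified there.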